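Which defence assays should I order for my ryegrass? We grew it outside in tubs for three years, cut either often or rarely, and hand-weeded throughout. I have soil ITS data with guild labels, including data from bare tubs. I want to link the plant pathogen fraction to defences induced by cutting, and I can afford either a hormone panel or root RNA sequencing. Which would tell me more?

Best answer: Hold the order until you know that the responding fungi can infect ryegrass. The guild pools pathogens of all plants, and old outdoor tubs often carry moss that survives weeding. A single moss parasite, such as Eocronartium, can create a cutting effect that neither assay would explain.

Rank your variants by their difference in mean relative abundance between cutting regimes, divided by the whole guild's difference. Check the identities and published hosts of those at the top. Now repeat your models without the leading variant, and without specialists on other hosts, and compare effect sizes. Include diversity, because suppressing one abundant fungus raises evenness.

Your bare tubs cannot establish the host. A fungus could be missing there simply because it needs the damp shade beneath grass.

If the response holds among plausible ryegrass pathogens, even one dominant one, defences are worth testing, and the hormone panel is the more targeted start. If it rests on a moss specialist, spend the money sequencing moss and grass separately, as soil reads alone cannot confirm infection.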